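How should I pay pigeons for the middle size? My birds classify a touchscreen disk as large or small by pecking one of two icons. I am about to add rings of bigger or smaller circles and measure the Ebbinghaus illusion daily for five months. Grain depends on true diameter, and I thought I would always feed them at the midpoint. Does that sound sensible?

Best answer: Whatever the midpoint pays, illusion-driven errors at neighboring diameters lose grain, so birds learn to compensate. Interleave ringless trials and refit after every choice:

Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is diameter minus midpoint, Φ the cumulative normal, λ lapses, S_c noise, D shared icon preference, and P_c each ring's perceptual shift (zero without rings). Use informative priors from earlier birds. Feed "large" above estimated P_c and "small" below, leaving D out. Validation is limited, so try simulated learners first.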